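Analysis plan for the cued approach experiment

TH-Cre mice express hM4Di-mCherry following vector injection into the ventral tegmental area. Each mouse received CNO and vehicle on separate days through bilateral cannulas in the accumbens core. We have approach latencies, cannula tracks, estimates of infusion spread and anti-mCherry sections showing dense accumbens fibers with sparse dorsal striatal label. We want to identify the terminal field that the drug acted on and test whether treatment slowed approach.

We will use the hM4Di-mCherry staining directly to identify the terminals available to the drug. Such staining can understate the reach of a manipulation when a systemic ligand inhibits cell bodies, because axons with undetectable receptor may then lose output as well. Here CNO was delivered into the terminal field. Its action depends on receptor being present near the cannula, and receptor location is what the tag reports. A separate projection map is unnecessary for this question.

An observer blind to behavior will plot each cannula tip on atlas sections, overlay the estimated infusion spread, and measure background-subtracted mCherry signal within that area. Mice will be included if both tips lie in the core among labeled fibers. These criteria will be fixed before latencies are examined, and all exclusions will be reported.

For each included mouse, we will subtract mean vehicle latency from mean CNO latency and report the average paired difference with its 95% confidence interval. We will describe the treatment as targeting receptor-bearing terminals within the infused part of the accumbens.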